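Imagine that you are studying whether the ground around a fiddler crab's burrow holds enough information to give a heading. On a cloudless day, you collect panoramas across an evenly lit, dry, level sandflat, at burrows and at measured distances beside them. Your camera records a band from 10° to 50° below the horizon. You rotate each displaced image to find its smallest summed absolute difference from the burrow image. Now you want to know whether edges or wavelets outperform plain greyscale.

Use plain greyscale as your baseline and run the comparison directly. When would I tell you otherwise? I would if your pictures contained bright sky. Its contrast with vegetation can swamp the pixel differences, probably locking the match on to close silhouettes that move as you move. Edges and wavelet details lose uniform sky for free, so they can look superior for that reason alone. You would then have to zero the sky in the pixel images before judging them.

But look at where this camera points. Its highest row is ten degrees below the horizon. However bright the day, you have photographed only ground, and a sky mask would have nothing to select.

So try all three encodings at half a degree, one, two and four degrees per pixel. Call anything more than 22.5 degrees off a failure, and find how far sideways you can go before a tenth of the locations fail. Check other cutoffs, tilt and obstruction too. If wavelets beat greyscale on this sand, you may say so.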